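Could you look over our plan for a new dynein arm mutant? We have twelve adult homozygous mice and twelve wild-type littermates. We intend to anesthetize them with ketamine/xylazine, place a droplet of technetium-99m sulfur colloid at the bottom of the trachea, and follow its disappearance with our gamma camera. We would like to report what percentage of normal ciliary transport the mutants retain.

Change one thing first: euthanize the mice before delivering tracer. Even quiet exhalation pushes mucus mouthward, so an anesthetized mouse with motionless cilia can clear at around 80% of the normal rate. You cannot subtract this contribution, because airflow dominates when cilia fail and adds little when they work. Just after death, normal clearance largely persists, while clearance without working cilia approaches zero.

1. Give a ketamine/xylazine overdose, confirm death, and proceed immediately, with the same delay for every mouse.
2. Keep the body horizontal at 37°C with the airways intact, and place subcutaneous radioactive alignment markers.
3. Slowly deposit about 150 nL of colloid (about 10 µCi) near the bifurcation.
4. Begin imaging within about 30 seconds and record for 15 minutes, excluding the stomach.
5. Calculate percent cleared as 100 × (1 − remaining counts/initial counts), and fit the initial slope, usually over five minutes.
6. Report 100 × mutant slope/control slope.

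Results are mixed between laboratories, so first verify that your euthanized wild types clear at nearly their live rate and that euthanized mice with known immotile cilia barely clear.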